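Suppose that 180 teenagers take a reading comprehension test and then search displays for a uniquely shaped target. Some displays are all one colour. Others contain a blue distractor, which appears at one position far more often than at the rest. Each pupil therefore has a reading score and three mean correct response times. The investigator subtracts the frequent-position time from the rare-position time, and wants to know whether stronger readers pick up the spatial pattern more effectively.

The subtraction measures milliseconds saved from a distraction cost that differs between pupils. In a simple model, let B be baseline time, C the capture cost, and L the fraction removed by learning. Then:

Absent = B.

Rare = B + C.

Frequent = B + C(1 − L).

The investigator's score is therefore S = LC. Even with L identical in everyone, S correlates with reading, Y, whenever C does. The single-colour displays supply the missing quantity, since C = Rare − Absent.

Removing the linear contribution of C from standardised S and Y leaves covariance rSY − rSC × rCY. Dividing by the residual standard deviations gives the correlation to report beside the raw one:

(rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)].

Error in Rare would enter both scores, so estimate them from disjoint rare-position trials.

Finally, split-half covariance averages products of deviations, so a few pupils extreme in both halves can dominate it. Flag bivariate outliers using robust distances, then recalculate reliability and both correlations without them. Only an association surviving both adjustment and removal supports a claim about learning.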